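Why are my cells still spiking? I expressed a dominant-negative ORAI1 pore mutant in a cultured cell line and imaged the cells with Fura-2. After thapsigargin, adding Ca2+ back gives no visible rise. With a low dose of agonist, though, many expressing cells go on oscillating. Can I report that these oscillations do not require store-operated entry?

Best answer: Not yet. A pore mutant can flatten the add-back while apparently leaving influx that is too small for Fura-2 to detect but sufficient to refill stores. This varies by cell type: with ORAI1-E106Q, HEK293 cells may keep oscillating, whereas HSG salivary cells largely stop. Test the block in the oscillation assay itself. In 2 mM Ca2+, record control and mutant cells beside a zero-entry reference, either 5 µM Gd3+ or an ORAI triple knockout. Then give the mutant cells 5 µM Gd3+. If spiking stops, residual entry was probably sustaining it.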